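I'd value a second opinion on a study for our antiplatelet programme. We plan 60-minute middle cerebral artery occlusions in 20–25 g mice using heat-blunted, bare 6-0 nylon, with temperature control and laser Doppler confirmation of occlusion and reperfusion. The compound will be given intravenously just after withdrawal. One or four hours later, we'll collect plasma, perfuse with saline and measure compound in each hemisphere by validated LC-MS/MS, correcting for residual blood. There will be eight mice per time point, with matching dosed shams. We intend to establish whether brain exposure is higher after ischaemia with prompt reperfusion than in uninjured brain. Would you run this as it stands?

What could put compound in the ischaemic hemisphere without its entering brain tissue? I start with the blood. Some capillaries stay blocked after reperfusion, so saline may clear the injured side less well. That would favour your hypothesis. But you correct for residual blood, and a correction measured in each hemisphere should cover it.

Could the filament open another route? Bare, heat-blunted nylon can perforate an artery, and an antiplatelet could prolong the bleed. Blood shed just after dosing would carry a high concentration, which terminal plasma might understate. Does that undermine the design? I doubt it. A substantial perforation usually shows as poor flow recovery on withdrawal, and you are checking for that. A subarachnoid clot is also visible when the brain comes out.

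Could the compound fail to arrive? An uncoated tip occludes less consistently and can injure the endothelium, leaving a thrombus behind. Again, Doppler tells you whether flow fell and returned. I expect this to cost some animals rather than distort the result. The filament is withdrawn before dosing, so loss onto nylon is negligible.

What happens at homogenisation? Injured tissue is mixed with healthy tissue, and oedema adds weight. Both tend to shrink a real increase. Compound bound to lodged platelets could add a little, but their volume is tiny, and nothing you describe suggests extreme platelet accumulation. The result will be total tissue concentration, which suits your question.

Could stroke simply slow clearance? It might, but the plasma samples, opposite hemispheres and dosed shams let you separate that from a local effect. Eight mice per time point seems reasonable for a sizeable difference.

So yes, I would run it as it stands, and I am fairly confident. Just apply the usual preset exclusions for failed occlusion, failed reperfusion and visible subarachnoid blood.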